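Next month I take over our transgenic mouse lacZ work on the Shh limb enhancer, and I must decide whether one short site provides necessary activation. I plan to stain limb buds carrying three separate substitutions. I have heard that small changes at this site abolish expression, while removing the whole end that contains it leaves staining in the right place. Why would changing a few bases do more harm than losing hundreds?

The substitutions do silence it, truncation does spare appreciable expression, and inverting the surrounding segment rescues one substitution. Arrangement therefore matters. Most plausibly, the injured region incapacitates the remainder, though truncation might instead discard an activator site together with an opposing repressor site. I can't dismiss activation without mutating neighbors, alone and with a substitution. Long-range claims need native edits, since truncation there spares a nearby reporter but costs most Shh expression. I'll run truncations beside my substitutions, then pursue any conflict with mutated and unmutated inversions and the neighbor mutants.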